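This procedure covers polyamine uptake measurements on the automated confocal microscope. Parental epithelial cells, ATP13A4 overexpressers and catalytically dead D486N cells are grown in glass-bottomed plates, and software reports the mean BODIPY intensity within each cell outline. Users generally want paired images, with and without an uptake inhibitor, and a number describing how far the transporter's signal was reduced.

1. Choose methylglyoxal bis(guanylhydrazone), or MGBG, because it competes for uptake. Benzyl viologen works on native transport in some lines, yet ATP13A4 overexpressers can remain fully bright with it, whichever instrument reads them.
2. Prepare medium with heat-inactivated serum to protect the probe from oxidation. Skip aminoguanidine, since it could impair endosomal entry.
3. Preincubate every line for 30 minutes with 10 µM MGBG or vehicle, then add 1 µM BODIPY-polyamine for two hours. Avoid longer treatment, which overexpressers tolerate poorly.
4. Wash and image at fixed, unsaturated settings so that intensities are comparable. Count dead and lost cells, because toxicity can mimic inhibition.
5. From background-corrected intensities, report 1 − (wild-type MGBG − D486N MGBG)/(wild-type vehicle − D486N vehicle). The mutant terms matter because MGBG is not ATP13A4-specific. Expect mainly the wild-type overexpressers to fade, possibly only partly.
6. Include both drugs on your first plate, since the overexpression evidence is limited to one cell background. If a drug fails while wild type greatly outshines D486N, believe the mutant comparison.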